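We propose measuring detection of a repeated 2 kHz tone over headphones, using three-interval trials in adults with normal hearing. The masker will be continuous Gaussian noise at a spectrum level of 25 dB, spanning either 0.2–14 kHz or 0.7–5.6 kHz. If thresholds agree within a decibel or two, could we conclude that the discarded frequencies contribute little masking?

Reviewer's comment. Trimming a masker to three octaves around its signal is sometimes far from neutral. When the masker is a few tones redrawn every burst, trimming moves them all nearer the signal and can raise thresholds by roughly 20 dB. That probably happens because listeners can no longer tell the signal from similar, unpredictable neighbours.

Your masker, though, is steady noise at a fixed spectrum level. Trimming it removes distant energy and moves nothing closer. This is the classic critical-band experiment, in which threshold depends on the noise passing through the auditory filter at the signal frequency. That filter is only a few hundred hertz wide at 2 kHz, and both bands cover it amply. Matching thresholds would support your conclusion, so proceed as proposed.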